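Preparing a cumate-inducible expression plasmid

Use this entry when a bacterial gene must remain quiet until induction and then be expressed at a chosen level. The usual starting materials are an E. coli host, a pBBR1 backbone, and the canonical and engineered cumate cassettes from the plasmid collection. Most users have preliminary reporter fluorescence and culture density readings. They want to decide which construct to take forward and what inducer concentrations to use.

1. Build the engineered cassette with wild-type repressor residues. Retain P_CymRC and the codon-optimized gene, but convert Gly110 to serine and Val171 to alanine. This is the decisive step. It is tempting to use the evolved CymR^AM unchanged, yet its S110G and A171V substitutions make pBBR1 circuits leakier and harder to titrate, including in E. coli. Choose it only when responding to small doses matters more than staying off.

2. Sequence both positions. Each substitution raises basal expression by itself, so a single reversion is insufficient. The finished version is called CymR^GV, although it encodes serine and alanine.

3. Test it beside both parent circuits in one host and backbone. Expect it to leak least, but confirm this, as support is limited to one backbone in two species and different copy numbers or repressor levels could change the outcome. If the order is unexpected, move the residues in both directions to distinguish protein, codon and promoter effects. Do not credit the promoter alone for an advantage over the canonical circuit, since other features differ too.

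4. Run a solvent control and a cumate series from a few micromolar to around 200 µM. Add higher doses if the curve is still climbing. Correct for background and cell density using (fluorescence − blank fluorescence)/(OD600 − blank OD600). Record basal output, maximum output and graded width separately, because fold induction conceals their differences. Validate cumate-degrading hosts separately.

5. Probe the off state with a western blot and then an enzyme assay. Use a host lacking the enzyme, and compare uninduced product with an enzyme-free control. Even the best plasmid can yield product without a visible band. If that interferes, try integrating one copy and assay again.

6. For physiology, grow the empty circuit and the circuit-free backbone with and without cumate. In Burkholderia the repressor causes proteome changes that cumate largely reverses, so uninduced cultures cannot be presumed neutral.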